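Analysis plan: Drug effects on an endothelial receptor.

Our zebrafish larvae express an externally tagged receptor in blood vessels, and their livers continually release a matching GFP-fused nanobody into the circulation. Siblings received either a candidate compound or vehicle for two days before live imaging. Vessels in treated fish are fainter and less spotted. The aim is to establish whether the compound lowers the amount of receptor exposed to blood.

The usual analysis would equate lost brightness with lost surface receptor. Here, however, nanobody continually enters cells with the receptor and can remain fluorescent, so inhibiting uptake could dim vessels even while surface receptor rises.

We will first compare summed punctate and diffuse fluorescence in vehicle controls, using Rab7 and AP-2 to help distinguish endosomes from surface clusters. We will then measure total intensity and spot density separately. If endosomes dominate and both measures fall, reduced uptake will be our working explanation. Any claim of surface loss will require a surface-selective readout.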